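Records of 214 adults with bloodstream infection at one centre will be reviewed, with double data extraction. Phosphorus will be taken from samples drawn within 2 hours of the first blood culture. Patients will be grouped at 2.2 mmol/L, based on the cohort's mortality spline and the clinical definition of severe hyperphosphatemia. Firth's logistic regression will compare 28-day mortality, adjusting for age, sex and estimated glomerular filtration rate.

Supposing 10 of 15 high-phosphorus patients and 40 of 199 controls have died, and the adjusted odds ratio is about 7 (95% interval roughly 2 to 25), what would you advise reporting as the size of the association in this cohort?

The straightforward reading is a strong association. Mortality is 67% with high phosphorus and 20% without, giving a crude odds ratio of about 8 that changes little on adjustment.

The cutoff was partly informed by the same deaths, which could inflate the estimate. That matters most when many thresholds are tried and a marginal result is picked from among them. Here, 2.2 mmol/L also matches an independent clinical definition, leaving little freedom to choose, and the contrast is large. As an illustration, if a lower cutoff added five patients with only one death among them, the crude odds ratio would still be about 5. Any modest optimism is small beside an interval running from 2 to 25.

The straightforward reading holds. Report an adjusted odds ratio of about 7 (95% interval roughly 2 to 25) for 28-day death at the 2.2 mmol/L threshold, and state how that threshold was chosen. Give the counts of 10/15 and 40/199 alongside it, which correspond to a crude risk ratio of about 3.3 and an absolute difference of 47 percentage points.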